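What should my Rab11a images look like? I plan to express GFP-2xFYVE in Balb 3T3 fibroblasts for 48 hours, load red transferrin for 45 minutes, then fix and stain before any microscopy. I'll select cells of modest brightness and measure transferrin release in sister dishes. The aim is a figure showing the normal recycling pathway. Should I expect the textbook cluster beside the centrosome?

The usual concern with fluorescent proteins is light damage, but your cells will be dead before you illuminate them. What matters is their two days alive with a reporter attached to functioning membranes. An aid to observation can reset the thing observed while the data still look excellent. Retinal physiologists meet this with urethane, an anaesthetic that, by an unknown mechanism, slows the oscillation in degenerating mouse retina while making its spectral peak look cleaner.

Your reporter holds on to PI3P, which early endosomes need to feed the Rab11a compartment. Expect scattered peripheral Rab11a puncta without a central cluster, and transferrin in enlarged, probe-positive endosomes. Your figure would present a rerouted pathway as normal.

In effect, the expressed probe acts as a Vps34 inhibitor. The surprise is that transferrin release should still look normal, apparently because cargo leaves directly from early endosomes, so your sister dishes can't vouch for the compartment. Nor can modest brightness, since central accumulation is lost at lower expression too.

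Make the figure from probe-free cells, staining endogenous EEA1 after fixation. To see the probe's effect, compare it with untransfected neighbours, GFP alone and double C215S 2xFYVE, all of which should keep the cluster. Use γ-tubulin and full stacks, because the compartment lies under the nucleus in roughly a fifth of normal cells.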